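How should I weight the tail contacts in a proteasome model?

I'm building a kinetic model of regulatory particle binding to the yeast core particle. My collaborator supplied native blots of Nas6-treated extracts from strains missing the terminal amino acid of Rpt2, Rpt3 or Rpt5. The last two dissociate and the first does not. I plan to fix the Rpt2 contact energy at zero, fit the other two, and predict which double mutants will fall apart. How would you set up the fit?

Leave the Rpt2 term free, or every prediction involving that tail will inherit an unsupported zero. You are treating a one-residue truncation as the loss of a whole contact. Such truncations do make Rpt3 and Rpt5 mutants vulnerable to Nas6, but Rpt2 becomes vulnerable only with its entire HbYX motif removed. The remaining tyrosine may still touch the pocket, although that explanation is untested.

Ask your collaborator for a three-residue deletion of Rpt2, and ideally of each other tail so that the alleles are comparable. Each is viable and retains sufficient 26S. Have them challenge extracts with 0, 0.1 and 1 µM Nas6 in 1 mM ATP and 5 mM magnesium chloride, alongside wild type. Weak responses can be pursued up to 10 µM. Dissociation means less doubly capped proteasome plus more free regulatory particle than in that strain's untreated lane.

Expect Rpt2 to contribute less than the other two. That ranking rests on qualitative gels backed by growth assays, so obtain binding measurements before assigning it an energy or predicting double mutants numerically.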